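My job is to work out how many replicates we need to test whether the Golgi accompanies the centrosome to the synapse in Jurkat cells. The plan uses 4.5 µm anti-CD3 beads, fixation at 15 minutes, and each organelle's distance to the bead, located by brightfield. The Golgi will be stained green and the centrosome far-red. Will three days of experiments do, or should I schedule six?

Bleed-through shouldn't trouble us with dyes so far apart. What bothers me is that both distances depend on one landmark staying at the cell's edge. Once a landmark is pulled indoors, organelles can be near it without having travelled anywhere, and repetition only makes that error more precise.

The Golgi normally sits beside the centrosome, so a single internal bead could make both appear to have arrived. Six days might agree beautifully about a synapse that wasn't there.

Jurkat cells can engulf these beads efficiently, so I need a flat stimulus before I need a sample size. I'll load cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice, then give them 15 minutes at 37°C on glass coated with 25 µg/ml anti-mouse IgG. Side views from z-stacks will show whether each organelle is centered at the glass. I'll pilot at least 70 cells per condition on three days, and set the final replicate number from that variation.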